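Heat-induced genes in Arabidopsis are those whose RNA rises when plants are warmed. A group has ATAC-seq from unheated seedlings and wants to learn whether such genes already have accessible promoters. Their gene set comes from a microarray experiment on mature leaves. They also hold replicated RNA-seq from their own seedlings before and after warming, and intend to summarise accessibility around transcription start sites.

Genes entered the set through a noisy measurement in different tissue, so some fraction q may be unresponsive in seedlings. Averaging is linear, giving observed profile = (1 − q) × responders + q × nonresponders. With q at one fifth, a peak found only in nonresponders appears at one fifth of its height, mimicking a mild shared trait. The mean alone cannot separate these terms. Therefore, recompute each gene's warmed-to-control ratio from normalised RNA-seq, confirm those rising roughly twofold or more, and leave faint genes undecided. Profile confirmed and unconfirmed genes apart, vary the cutoff, and characterise the class from those confirmed.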